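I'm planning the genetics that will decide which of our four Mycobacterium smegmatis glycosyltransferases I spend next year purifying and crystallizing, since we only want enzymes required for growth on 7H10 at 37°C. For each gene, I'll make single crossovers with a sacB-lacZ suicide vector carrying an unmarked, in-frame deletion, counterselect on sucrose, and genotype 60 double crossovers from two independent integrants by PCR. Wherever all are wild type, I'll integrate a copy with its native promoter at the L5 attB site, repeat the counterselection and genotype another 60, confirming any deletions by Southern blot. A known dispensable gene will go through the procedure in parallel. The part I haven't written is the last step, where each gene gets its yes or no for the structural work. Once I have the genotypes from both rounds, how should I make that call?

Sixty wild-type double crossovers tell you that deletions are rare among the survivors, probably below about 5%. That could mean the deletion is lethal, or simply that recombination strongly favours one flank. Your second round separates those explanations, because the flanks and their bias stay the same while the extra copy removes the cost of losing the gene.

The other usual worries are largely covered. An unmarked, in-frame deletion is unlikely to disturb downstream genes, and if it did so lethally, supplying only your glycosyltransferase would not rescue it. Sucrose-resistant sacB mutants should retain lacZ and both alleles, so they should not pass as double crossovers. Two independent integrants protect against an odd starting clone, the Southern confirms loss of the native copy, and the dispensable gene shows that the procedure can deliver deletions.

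But does failing to recover a mutant mean that it cannot grow? To be counted, it has to compete with wild type siblings, survive sucrose and form a colony by the day you pick. Losing a glycosyltransferase could weaken the envelope enough to fail those tests while still allowing growth on ordinary 7H10. The extra copy would rescue that too, so even a striking difference between rounds risks sending you after a dispensable enzyme for a year.

Make the call by taking that copy away. Transform each complemented deletion strain with an empty L5 vector bearing a different marker and, in parallel, the same vector carrying the gene. Select only for the incoming marker on 7H10 at 37°C, wait for slow colonies, and genotype survivors for any remaining intact copy.

Say yes when the vector with the gene swaps in readily and the empty one gives no true nulls. Say no when nulls arise readily and grow, either here or in your first round. If neither vector swaps, or you never obtain a deletion, the gene remains unresolved.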